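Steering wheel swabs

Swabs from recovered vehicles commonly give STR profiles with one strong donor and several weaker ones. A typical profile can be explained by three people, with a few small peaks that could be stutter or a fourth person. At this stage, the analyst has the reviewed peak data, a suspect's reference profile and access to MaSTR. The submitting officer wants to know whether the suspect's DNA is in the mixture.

1. Report the Overall likelihood ratio (LR), even if it is labelled "sub-sub-source". For N unrelated unknowns, confirm that your version calculates (1/N) × Σᵢ Πₗ LR(i,l), where i is contributor position and l is locus. This allows the suspect any position but holds it fixed across loci.
2. Do not substitute the Simple ("sub-source") LR. It loses track of position and can run orders of magnitude higher for weak donors. With one contributor too many, expect it to exceed 1 for non-contributors, whose Overall LRs should stay below or near 1.
3. Run every plausible count and disclose changed conclusions, because undercounting can exclude a real minor donor. A steady major donor does not confirm the count.
4. Test many simulated non-contributors under each model. At most about 1/x should reach an LR of x. Evidence on the inflation is limited and omits relatives, so also measure it on our known mixtures.
5. Repeat each run, expecting agreement within about tenfold. Reamplify trace extracts where possible, because dropout can shift results far more.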